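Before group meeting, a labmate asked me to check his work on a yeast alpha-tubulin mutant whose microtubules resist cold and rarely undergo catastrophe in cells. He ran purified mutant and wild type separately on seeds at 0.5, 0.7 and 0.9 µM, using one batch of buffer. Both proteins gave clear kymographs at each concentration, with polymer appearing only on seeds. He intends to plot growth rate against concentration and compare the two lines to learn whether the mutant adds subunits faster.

His plan is sound. Cold resistance and rare catastrophes can signal a tubulin that assembles or aggregates in solution at ordinary loadings. When that prevents measurement, one dilutes the pure mutant well below the wild-type range and, failing that, tries a 1:1 blend with wild type. Here, however, the mutant gave clear kymographs at all three loadings and formed polymer only on seeds. These concentrations suit both proteins, so he can proceed with the standard analysis.

First, he should measure the growth phases in each kymograph, dividing length gained by time elapsed. He should use the same tracing rules for both proteins and keep plus and minus ends separate.

Second, he should calculate a mean growth rate for each protein at each concentration. He can then compare mutant and wild type directly at 0.5, 0.7 and 0.9 µM.

Third, he should fit each series to v = kC − b, where v is growth rate and C is total tubulin concentration. The slope k reflects the apparent on-rate, so the mutant slope divided by the wild-type slope answers his question about subunit addition.

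Fourth, he may report b/k as the apparent critical concentration, with its uncertainty. This value comes from a long extrapolation and can lie far below the lowest concentration that makes seeds elongate, so it should not guide future loadings.

Finally, he should devote his remaining chambers to independent repeats and judge any difference against the variation between them. Many microtubules from a single chamber cannot reveal that variation.

He can report the resulting kinetics as those of the pure mutant. Should they resemble wild type, that would be no reason to distrust the assay, since behavior in cells also depends on regulatory proteins, and greater stability does not require faster growth.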